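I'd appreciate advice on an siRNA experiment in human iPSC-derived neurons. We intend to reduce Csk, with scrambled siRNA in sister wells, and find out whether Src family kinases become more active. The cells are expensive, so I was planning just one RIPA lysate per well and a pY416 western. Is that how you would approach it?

A whole-lysate western is the standard choice, but it can miss a response to Csk loss. In embryonic mouse cortical neurons two days after transfection and plating, knockdown hardly changes total pY416, yet more of it co-purifies with surface proteins. Your human cells may differ, so begin with a few replicate pairs.

Label intact neurons for 30 minutes at 4°C with 0.5 mg/mL sulfo-NHS-biotin in PBS, and quench with two rounds of 50 mM glycine in PBS. Replace RIPA with an SDS-free 1% Triton X-100 buffer containing EDTA-free protease and phosphatase inhibitors, so the kinases keep their surface partners. Hold back some cleared lysate, capture the rest on streptavidin beads, wash, and blot both together. Match labeling, capture and loading, and report each pY416 signal plus the pull-down-to-input ratio.

Verify that Csk falls and that the pull-down exceeds a no-biotin control. Should neither signal increase, report no detectable change, recognizing that kinase which fails to co-purify could still change locally. Should both increase similarly, return to lysates. Should only the pull-down increase, budget for both measurements.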